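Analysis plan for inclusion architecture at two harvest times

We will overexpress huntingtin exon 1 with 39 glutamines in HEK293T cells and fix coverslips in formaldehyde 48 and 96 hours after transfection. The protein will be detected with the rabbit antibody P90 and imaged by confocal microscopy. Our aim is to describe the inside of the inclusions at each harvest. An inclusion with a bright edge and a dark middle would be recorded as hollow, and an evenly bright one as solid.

We will assign no inclusion to the hollow class from P90 alone. In fixed HEK293T cells overexpressing this protein, P90 outlines inclusions that the mouse antibody PHP9, which binds huntingtin's proline repeats, fills. The reason is unknown, but it means that a dark middle cannot establish an empty or sealed core. Every coverslip will therefore receive both antibodies. P90 stays because PHP9 stains diffuse protein poorly and appears to miss some inclusions.

1. Fix transfected cells and untransfected controls in 3.7% formaldehyde for 10 minutes, without epitope retrieval.
2. Block for 1 hour in 1% bovine serum albumin, 5% donkey serum and 0.1% Triton X-100.
3. Incubate overnight at 4 °C with P90 at 0.5 μg/ml and PHP9 at 3–4 μg/ml.
4. Wash, then apply anti-rabbit and anti-mouse secondary antibodies with distinct dyes at 1:400 for 2 hours at room temperature.
5. Wash, mount and take confocal images through each inclusion's center in both channels, judging background from the untransfected cells.

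Each inclusion will then be read as follows.

- If PHP9 fills a P90 ring, we will report antibody-dependent staining and a core that is neither empty nor closed to all antibodies.
- If both give rings, or PHP9 is faint, we will draw no conclusion about the core and will next try another clone or epitope retrieval. PHP1 is a poor choice, since it also gives rings in these cells.
- If both fill the same inclusions, either antibody will suffice for imaging inclusions in that material.

To explore any disagreement, we will repeat the stain with matched and higher concentrations and longer incubation. A ring that fills would point to antibody supply, while a persistent ring would favor a hidden or missing binding site. The two harvests will be compared by their paired staining patterns.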